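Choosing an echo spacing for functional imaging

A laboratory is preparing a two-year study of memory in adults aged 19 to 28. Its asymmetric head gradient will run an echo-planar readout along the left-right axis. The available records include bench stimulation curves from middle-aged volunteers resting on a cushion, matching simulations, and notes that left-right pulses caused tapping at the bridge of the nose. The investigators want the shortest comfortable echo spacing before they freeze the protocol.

Echo spacing depends on the permitted readout amplitude and ramp, so it inherits any error in the stimulation curve. Taking 80% of the bench value is unreliable here, because the threshold on a face-stimulating axis can be lower in the scanner by a third or more. Neither simulations nor agreement on the other axes excludes this.

Two influences act especially strongly on this axis. A head lying short of full insertion raises the threshold by around 20 mT/m per centimeter, and older people have higher thresholds. These magnitudes derive from a single design, so the readout curve must be established locally.

First, enroll 20–30 volunteers of the study's ages. Place each in the study's RF coil at the deepest insertion used, and measure the distance from glabella to isocenter on a localizer. These choices matter most.

Second, at several rise times, step the left-right amplitude up to first sensation, refine it finely, and record the site. Repeat with the head 2 and 4 cm footward.

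Third, model every felt or unfelt outcome, retaining volunteers who never respond:

logit(P) = β0 + β1τ + β2G + Σ(aₖ + bₖτ)φₖ

Rise time τ and amplitude G are measured from zero to peak, and φₖ denotes mean-centered age and axial offset. The median threshold is

G50 = −[β0 + β1τ + Σ(aₖ + bₖτ)φₖ]/β2.

Fourth, evaluate this curve for young participants at full depth. Before adding bench records, compare at equal age and position, and divide any residual difference by the position slope to judge whether misplacement could account for it.

Finally, choose the fastest readout that delivers the required resolution while staying a margin below the curve, since half of participants feel G50. Deliberately withdrawing the head can permit a faster readout, but distortion and lost resolution become limiting beyond about 2 cm.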